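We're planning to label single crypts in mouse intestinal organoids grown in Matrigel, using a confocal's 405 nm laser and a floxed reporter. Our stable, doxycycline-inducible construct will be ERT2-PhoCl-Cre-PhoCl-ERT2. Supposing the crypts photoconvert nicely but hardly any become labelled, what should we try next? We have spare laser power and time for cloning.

Spend the time on cloning. Your protein only works once it is cut in two places, and partial yields compound, so half at each site would leave a quarter fully released. Any Cre that keeps one ERT2 stays anchored, however red the crypt looks.

That may explain why this layout can photoconvert without recombining in HEK293T cells, though a 16-residue N-terminal truncation of Cre is another suspect. Organoids could suffer likewise, and you might wrongly decide that crypts are hard to label.

First confirm that constitutive Cre switches your reporter. Then move to Cre-PhoCl-ERT2-ERT2, with Cre complete and its N-terminus unobstructed, so one cut removes both anchors. This works in organoids as a single-copy knock-in. To restrain leak, titrate doxycycline from about 50 nM for only 24 hours, wash out, illuminate promptly, and score against unlit organoids five to six days later.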